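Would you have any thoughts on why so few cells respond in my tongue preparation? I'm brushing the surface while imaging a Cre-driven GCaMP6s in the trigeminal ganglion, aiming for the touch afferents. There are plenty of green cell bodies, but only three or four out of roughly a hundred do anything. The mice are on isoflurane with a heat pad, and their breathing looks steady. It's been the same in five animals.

Three or four per hundred may be close to the right answer. Tongue afferents are a small minority of the ganglion, and your Cre presumably labels touch neurons from the whole face. I'd consider these explanations, likeliest first.

1. Your field mostly serves other skin. Tongue neurons lie in the mandibular division, posterolateral in the ganglion, which is easily left under the edge of the exposure. Extend your view that way, using lower lip responses as a landmark, and try several depths.

2. The brush misses many receptive fields. These are small and concentrated at the tip, and a wet brush can glide without deforming much. Support the tongue, keep it moist, and stroke the ipsilateral tip and edge in several directions. Add von Frey filaments from about 0.02 to 2 g.

3. You're missing small responses. A few spikes barely change GCaMP6s fluorescence in a large soma. Brush repeatedly for five seconds, image at 5 to 10 Hz, and average five trials after motion correction.

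4. The prep is depressed or damaged. Healthy cells are usually dim at rest, so bright cells with filled nuclei suggest injury or overexpression. Check blood flow over the ganglion and avoid pulling hard on the tongue. Isoflurane at 1 to 1.5% is an unlikely culprit, as primary afferents respond well under it.

To separate these in one mouse, brush the whisker pad, lower lip and tongue in turn, then stimulate the tongue electrically. Strong facial responses with few electrically driven cells point to location or sparse labelling. Many electrical responders but few brush responders implicate the stimulus or a Cre that favours other fibre types. Weak responses everywhere suggest health or detection.

For the next cohort, inject 1 to 2 µL of red fluorescent cholera toxin B into the anterior tongue five days beforehand, and count responders among traced green cells. If few are double labelled, change the driver.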